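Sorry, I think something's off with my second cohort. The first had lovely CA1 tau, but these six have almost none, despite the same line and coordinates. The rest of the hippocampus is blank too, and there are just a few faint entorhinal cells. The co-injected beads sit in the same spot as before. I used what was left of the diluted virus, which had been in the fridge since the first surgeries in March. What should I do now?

The diluted virus has most likely lost its activity. Dilute AAV sticks to tube walls and loses potency over long storage, and well-placed beads with only a few faint entorhinal cells fit a low dose. With so few donor cells, you'd expect an empty CA1.

Thaw an untouched aliquot from the −80°C freezer and dilute it on the day to the original titer, using sterile PBS with 0.001% Pluronic F-68 in a low-binding tube. Inject two mice and check entorhinal expression at two to three weeks before committing a cohort. If any old dilution remains, put it in the opposite hemisphere for a direct comparison.

Meanwhile, stain a first-cohort section alongside the new ones. If that is now faint too, replace the antibody and restain, which could rescue this cohort. Regenotype the six as well, since Cre-negative mice can show a few leaky cells with a Cre-dependent vector. If both checks pass and the fresh aliquot also fails, get a new prep.

Unless restaining rescues them, record these six as an expression failure and leave them out of the spread analysis. From now on, freeze undiluted stock in single-use aliquots of about 5 µL and discard leftover dilutions.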